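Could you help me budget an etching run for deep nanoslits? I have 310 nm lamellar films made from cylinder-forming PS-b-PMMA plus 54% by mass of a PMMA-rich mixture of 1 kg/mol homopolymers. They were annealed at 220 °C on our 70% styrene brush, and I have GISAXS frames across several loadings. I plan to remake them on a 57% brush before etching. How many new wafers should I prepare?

Remaking everything could replace films that already have the orientation you need. The 57% recipe applies to neat lamellae. In your blend, expect mostly vertical lamellae on the existing brush, probably because both short homopolymers seek the substrate and upright layers let both reach it.

Track the primary peak q* from your lowest loading, then look for in-plane orders at integer multiples with no ring. Section one film, since flat layers can escape detection behind the beamstop. If the lamellae stand throughout, you need no new wafers.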